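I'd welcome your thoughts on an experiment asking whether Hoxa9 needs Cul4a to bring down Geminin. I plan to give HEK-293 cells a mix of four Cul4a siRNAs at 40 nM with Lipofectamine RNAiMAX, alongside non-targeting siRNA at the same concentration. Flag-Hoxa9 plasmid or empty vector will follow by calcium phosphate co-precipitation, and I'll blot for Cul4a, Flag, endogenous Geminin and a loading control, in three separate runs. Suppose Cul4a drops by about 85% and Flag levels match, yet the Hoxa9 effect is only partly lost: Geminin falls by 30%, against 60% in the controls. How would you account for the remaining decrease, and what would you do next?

An siRNA reduces the supply of a protein without eliminating it, and Cul4a is the scaffold of a ubiquitin ligase that acts catalytically. Each remaining complex can process many substrate molecules, so 15% of the protein can support considerably more than 15% of the effect.

Residual Cul4a is therefore the simplest explanation for your remaining decrease. As a rough illustration, assume constant synthesis and steady state. A 60% fall in Geminin requires degradation to run 2.5 times as fast, whereas a 30% fall requires about 1.4 times. The extra degradation caused by Hoxa9 has then dropped from 1.5 to about 0.4 times the basal rate, a loss of roughly 70%. That fits an 85% knockdown quite well, especially if Cul4a is normally in some excess. Matching Flag levels rule out weaker Hoxa9 expression as the reason.

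Provided the difference holds across the three runs, with each Hoxa9 sample compared with empty vector under the same siRNA, you can conclude that Cul4a is needed for the full effect. The remainder does not establish a second pathway, although the data leave room for one. The leading candidate would be Cul4b, a close paralogue that shares Ddb1 and Roc1. Hoxa9 could also lower Geminin indirectly, through transcription or by increasing the share of cells in G1, when Geminin is scarce.

I would first restore Cul4a with a construct resistant to all four siRNAs, which should bring back the full decrease. Then I would compare Cul4a knockout cells with and without Cul4b knockdown. If the knockout alone abolishes the response, leftover Cul4a explains your result. If Cul4b must also be depleted, the two share the job. Only if the decrease survives both would I pursue other routes, starting with Geminin mRNA, a cycloheximide chase and cell-cycle profiles.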